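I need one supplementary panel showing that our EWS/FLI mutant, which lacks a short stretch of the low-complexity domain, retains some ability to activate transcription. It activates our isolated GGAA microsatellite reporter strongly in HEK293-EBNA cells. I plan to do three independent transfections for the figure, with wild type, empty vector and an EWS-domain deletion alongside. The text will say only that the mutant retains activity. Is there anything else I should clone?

The usual assay on an isolated repeat has the flaw that it can make a partly active mutant look dead. DAF, for instance, gives almost nothing there, although it matches wild type on the native NR0B1 promoter and retains some endogenous activity in sarcoma cells. That is why a screen should include the native promoter before any mutant is written off.

Your mutant gives a strong positive signal, and you claim only that some activity remains. There is no negative result to misread, and a native promoter reading could not undo what you see on the repeat.

Do your three transfections with the controls you list, and confirm comparable protein levels. Divide each firefly/Renilla ratio by the empty-vector ratio and plot the replicates, so that readers can see the mutant standing clear of the domain deletion. Keep the sentence as narrow as you propose, since the panel does not address full function in sarcoma cells. You need no further cloning, so go ahead with the reporter you have.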